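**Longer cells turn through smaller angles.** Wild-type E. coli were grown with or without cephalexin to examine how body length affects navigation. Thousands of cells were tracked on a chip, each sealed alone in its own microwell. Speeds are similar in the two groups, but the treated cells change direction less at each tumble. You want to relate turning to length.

Rejecting these tracks as a clumping artifact would waste good data. Cephalexin can increase Antigen 43-mediated sticking between cells, which is why crowded suspensions may require a validated Δflu strain. Your wells each hold one cell, so there is no neighbor to stick to. Continue with the wild type. Measure each cell's length and mean tumble angle, treat wall encounters identically in both groups, and plot angle against length across independent cultures. State the conclusion for isolated swimmers.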